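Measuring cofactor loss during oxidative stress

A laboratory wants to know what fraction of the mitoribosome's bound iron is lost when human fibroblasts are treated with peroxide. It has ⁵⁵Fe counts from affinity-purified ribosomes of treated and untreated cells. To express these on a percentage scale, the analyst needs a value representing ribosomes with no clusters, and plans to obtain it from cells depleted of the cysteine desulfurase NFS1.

The percentage is only as good as its zero, and NFS1 depletion may put that zero above the untreated value. Losing a core assembly factor triggers iron uptake and mitochondrial iron accumulation. The surplus can contaminate the resin, probably as aggregates. Subtracting a control from equally depleted cells is not a validated correction.

Establish the floor by silencing the subunits that ligate the clusters, covering every site in the particle and tagging a non-ligating subunit. Confirm that total lysate ⁵⁵Fe per milligram is comparable in all groups, including the peroxide group. Express resin counts per milligram of input, and verify that the floor approaches the value for an unrelated mitochondrial bait bearing the same tag. Then calculate:

Fraction lost = (untreated − treated) / (untreated − floor).

Immunoblot the bait and its partners, since fewer intact ribosomes would also lower the counts. Treat the result as an estimate when the signal is only a few times background.

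Laboratories differ on how much core-factor depletion disturbs pull-downs. Check locally by measuring lysate iron and control-resin counts with and without NFS1.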